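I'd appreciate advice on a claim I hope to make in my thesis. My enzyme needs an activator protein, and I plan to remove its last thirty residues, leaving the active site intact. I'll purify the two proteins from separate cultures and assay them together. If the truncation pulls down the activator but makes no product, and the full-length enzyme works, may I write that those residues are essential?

Hold that sentence until you have co-expressed the truncation with its activator. Your controls would also pass for ExoS and 14-3-3β made in E. coli: mixing activates the untruncated catalytic domain, and the tailless domain binds. Yet the tailless domain is inactive when mixed and active when co-expressed.

Your enzyme may differ, so compare the co-purified complex with the mixture at matched strain, induction, enzyme concentration and activator excess. Use a co-expressed, catalytically dead mutant as background. If co-expression gives activity above it, drop the word "essential".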